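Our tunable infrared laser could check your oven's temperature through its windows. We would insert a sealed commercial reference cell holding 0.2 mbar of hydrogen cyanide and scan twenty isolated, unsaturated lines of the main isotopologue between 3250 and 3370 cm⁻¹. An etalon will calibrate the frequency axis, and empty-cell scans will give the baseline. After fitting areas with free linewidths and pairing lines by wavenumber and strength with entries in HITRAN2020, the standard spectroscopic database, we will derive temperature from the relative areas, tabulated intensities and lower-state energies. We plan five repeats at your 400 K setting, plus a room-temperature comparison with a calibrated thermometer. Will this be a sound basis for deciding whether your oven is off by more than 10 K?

The first thing I need to know is whether 10 K changes the relative areas enough to measure. This window covers the C–H stretching band of hydrogen cyanide, whose rotational constant is about 1.48 cm⁻¹. It reaches rotational levels near J = 19, so the available lower-state energies span roughly 500 cm⁻¹. The fractional change in a line ratio is 1.44 times that energy gap times the temperature change, divided by temperature squared. At 400 K, a 10 K shift gives about 4.5 percent. Areas good to one percent would give about 3 K from one widely separated pair, and twenty lines should approach 1 K.

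Could heating spoil this by changing the gas? A sealed cell filled at room temperature rises to about 0.27 mbar, where collisional broadening remains far below the Doppler width of roughly 0.009 cm⁻¹. Free linewidths accommodate both. Adsorption or desorption might change the amount of gas, but once the cell has settled, that multiplies every area equally and cancels.

Misidentification is another possibility, because the bending vibration lies only about 712 cm⁻¹ up and its hot bands grow on heating. Its two components each hold around 8 percent of the ground-state population at 400 K, however, so those lines remain much weaker than their fundamental counterparts. Matching isolated lines by both position and strength should distinguish them, while empty-cell scans account for the windows and steady atmospheric water absorption.

That leaves a systematic tilt in the tabulated intensities or measured areas, which five repeats would not average away. Such a tilt adds a nearly constant error to inverse temperature. One large enough to produce 10 K at the oven setting would therefore produce about 5.5 K at room temperature, which the calibrated thermometer comparison would readily expose.

Yes, I am confident this is a sound basis for deciding whether the oven is off by more than 10 K where the cell sits. Please go ahead as planned.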